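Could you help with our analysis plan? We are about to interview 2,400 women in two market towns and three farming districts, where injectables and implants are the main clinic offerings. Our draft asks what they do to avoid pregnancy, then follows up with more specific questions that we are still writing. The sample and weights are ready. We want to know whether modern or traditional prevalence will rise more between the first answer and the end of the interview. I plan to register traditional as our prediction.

I would predict the larger gain for modern methods, provided you code each woman by her most effective method. It seems natural that women would volunteer anything obtained at a clinic, but naming each method can add a few to roughly ten points of modern prevalence. In some places, implant and injectable reports can double. An old implant may not feel like something one is doing now, although that explanation is untested.

1. Fix the classification now, with withdrawal and periodic abstinence as traditional.
2. Use the past month as the reference period throughout.
3. After the open question, describe and ask about every method not volunteered. Include implants, injectables, condoms, emergency contraception and lactational amenorrhea. Ask all women, whatever they first said. This step matters most, since follow-ups limited to traditional methods would build your prediction into the questionnaire.
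4. Save spontaneous and prompted responses in separate fields.
5. At both stages, calculate the weighted shares using only modern methods (M), only traditional methods (T), both (C) and neither.
6. Calculate the modern gain as ΔM + ΔC. The traditional gain is ΔT under most-effective-method coding, often just a point or two, because a pill user who adds withdrawal stays modern. Under any-use coding it is ΔT + ΔC, which the modern gain can still rival.
7. Register your rule and scale, and report both rules. Proportional any-use gains tend to favor traditional methods because they start lower.
8. Confirm that nonuse falls by ΔM + ΔC + ΔT. Cross-tabulate the two stages to distinguish newly identified users from women adding a method.
9. Examine each method by site. Where implants or injectables jump, compare interviewers and ask for insertion or injection dates, since a prompted yes may be mistaken.

Results differ among research groups, so test this expectation in a town and a farming district before you register it.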